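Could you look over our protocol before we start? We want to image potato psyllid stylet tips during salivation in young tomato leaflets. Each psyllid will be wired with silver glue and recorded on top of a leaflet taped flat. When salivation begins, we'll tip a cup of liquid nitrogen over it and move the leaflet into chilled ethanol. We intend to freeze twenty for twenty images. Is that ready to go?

I'd pause at the cup, because it sends liquid across something that must stay attached. A modest current can exceed the adhesion that held throughout preparation. Cell culturists see lower production after rinsing weakly adherent 293T cells, probably because the rinse loosens them.

Your nitrogen is effectively a rinse, with the psyllid fully exposed. In aphids, that tends to remove the insect and drag its stylets free. I can only suspect the same for psyllids, but you could end up with twenty recordings and very few tips.

Put the leaflet between stream and insect. Strap it to a rotatable holder with an access hole, anchor the wire to that holder, and turn the psyllid to hang below. Check that the waveform continues, then pour on the opposite face. Aphids treated this way still yield stylets only once in two or three tries, so pencil in 40 to 60 freezes plus dissection spares. Count retained stylets in a pilot of both orientations before fixing that number.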